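A neurobiologist would naturally assume that protein stripes concentrated enough to repel one kind of neuron are concentrated enough to test another. Yet the second kind can ignore them and still gather on stripes five times stronger.

Similarly, an antibody that identifies a receptor variant on donor blood cells can nearly miss it on engineered cells, probably because they carry fewer receptors. Success with one target says little about a fainter response.

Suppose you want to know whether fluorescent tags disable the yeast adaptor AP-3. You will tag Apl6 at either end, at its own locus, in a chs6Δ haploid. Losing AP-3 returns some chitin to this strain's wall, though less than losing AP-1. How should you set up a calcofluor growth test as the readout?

Even the largest possible effect here is modest, and a test suited to large effects can register it as zero. A strain with a disabling tag, like the overlooked neurons, could seem unaffected on YPD with 50 µg/mL calcofluor, so the tag would pass. Unlike stripes, these plates cannot safely be strengthened: 100 µg/mL can inhibit trafficking mutants with unchanged chitin. Change the medium instead.

1. Sterilise and cool 900 mL of synthetic complete agar.
2. Add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, then calcofluor to 50 µg/mL.
3. Spot dilutions with and without dye, including chs6Δ and chs6Δ apl6Δ.
4. Judge tags only if those controls separate, and confirm by measuring chitin.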